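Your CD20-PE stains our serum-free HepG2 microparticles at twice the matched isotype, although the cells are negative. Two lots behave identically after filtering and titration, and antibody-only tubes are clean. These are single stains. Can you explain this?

The likeliest explanation is that the CD20 conjugate sticks to the particles slightly more than the isotype does. HepG2 cells aren't expected to express CD20, and microparticles lacking an antigen can stain at twice the isotype. Even matched isotypes differ in charge, variable regions and PE loading. Microparticle preparations also contain damaged membranes and material from dying cells, which can bind antibody when live cells don't. Your controls argue against aggregates, a faulty lot and spillover, but none tests binding specificity, and antibody-only tubes contain no particles to stick to.

Stain equal amounts of identically prepared microparticles from one or two other CD20-negative lines with the same conjugate at the same concentration. A similar shift points to background. Specific staining should consistently exceed those negatives by more than the variation between preparations.

To see what kind of binding it is, preincubate the particles for 30 minutes with a 20- to 50-fold excess of the same clone unlabelled, alongside a tube with equally concentrated unlabelled isotype, and then stain. If neither reduces the signal, suspect nonsaturable sticking or binding through PE. If both do, it is general immunoglobulin binding. If only the CD20 clone does, the binding site is involved, although that could still be cross-reactivity. Include Raji or Daudi microparticles if you can, to show real staining and confirm that the block works, provided they stain clearly above the negative particles.

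For nonspecific binding, try filtered 0.5 to 1% BSA with unlabelled IgG from the antibody's host species, since serum-free particles have had little protein to block them. Harvest from highly viable cultures, and try another fluorochrome if PE seems responsible. Also check that antibody and isotype are matched in µg/ml, since equal test volumes can contain different amounts. In a no-wash assay, extra free PE can raise every particle's baseline while antibody-only tubes stay clean, and dilution or size exclusion after staining should remove that difference.

If only the same clone blocks, test a second clone and stain permeabilised HepG2 cells, which may reveal an internal cross-reactive target exposed on damaged particles. I'd want transcript or immunoblot evidence before calling it CD20. If CD20 is simply your negative marker, treat this level as background for that antibody only. Check your other markers against their own antigen-negative particles, especially those showing similarly small shifts.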